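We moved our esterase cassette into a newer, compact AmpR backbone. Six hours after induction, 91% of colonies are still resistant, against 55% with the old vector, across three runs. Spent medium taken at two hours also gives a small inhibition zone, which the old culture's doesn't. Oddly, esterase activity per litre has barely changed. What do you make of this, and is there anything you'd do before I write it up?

The retention gain looks real, and my best bet is that the new backbone makes less β-lactamase, through weaker bla expression or lower copy number, so carriers are less burdened and outgrown more slowly. That would also explain the zone, but the little ampicillin left at two hours probably won't last through much of the induction.

The flat activity suggests that plasmid loss wasn't what limited your yield. Most of the esterase may be made early, before plasmid-free cells accumulate. Induced cells also plate poorly, so 55% of colonies could understate the old culture's producing fraction. Alternatively, folding may cap the amount of active enzyme, or lower copy number may mean more producers each making less.

Before writing, I'd run both vectors side by side, with and without ampicillin. A similar retention gain without it means longer selection isn't the explanation, while a smaller gain means selection contributes. Sample at 0, 2, 4 and 6 hours for OD, retention, activity and a gel of soluble and insoluble fractions. An early plateau in activity means you can simply harvest sooner. A heavy insoluble band points to folding, so try 18 to 20 °C overnight with less inducer. Compare copy number by qPCR, or roughly by miniprep yield per OD corrected for plasmid size.

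Repeat the inhibition assay on those samples, including a β-lactamase-treated control to show that the zone is ampicillin, and compare the bla promoter and RBS in the two sequences.

You can already report better retention with no appreciable change in activity per litre. Show all three runs, and present slower ampicillin breakdown as a separate finding. Offer lower burden as likely but unproven, since the backbones differ in other ways.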